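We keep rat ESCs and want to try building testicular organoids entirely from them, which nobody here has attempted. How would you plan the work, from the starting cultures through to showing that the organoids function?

I'd make germ cells and gonadal soma separately, then combine them. Soma is the gamble, since you'll be adapting mouse protocols, and even mouse testis reconstruction without host tissue isn't established for this route.

1. Start with karyotyped, germline-competent XY cells in 2i/LIF, ideally carrying Nr5a1 and germline reporters.
2. Make epiblast-like spheroids with activin A and bFGF (48 to 72 hours), then induce germ cells with BMP4, LIF, SCF and EGF.
3. For soma, titrate CHIR (3 to 14 µM) with low BMP4, add retinoic acid, then inhibit WNT to prevent ovarian fate. Start from mouse conditions (20 µM IWR-1, 20 ng/mL BMP4 and 2 ng/mL FGF9 from day 4), adjusting for rat by SOX9 and AMH induction.
4. Aggregate roughly one germ cell per ten somatic cells, testing each population with fetal rat partners too.
5. Culture on agarose at 34°C, grafting if meiosis stalls.
6. Show tubules, hCG-responsive testosterone and haploid spermatids, then fertile, genotyped offspring by spermatid injection.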